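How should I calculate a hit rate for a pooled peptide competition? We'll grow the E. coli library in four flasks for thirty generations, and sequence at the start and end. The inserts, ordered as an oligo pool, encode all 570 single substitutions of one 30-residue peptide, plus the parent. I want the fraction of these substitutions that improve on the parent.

Best answer: Your list is full of nearly identical entries, which can be a warning sign. Relatives mislead when they are taken for independent samples of some wider population, because one origin gets counted repeatedly. In a supposedly random library, a founder and its mutants can distort the hit rate and narrow its interval, so there you cluster first and count families.

Your variants, though, were designed, and they are the entire population you're asking about. Merging them would leave one family and erase the differences you want.

Count by sequence as usual. Match reads to the ordered list, estimate each variant's fitness relative to the parent across the four flasks, and control the false discovery rate. Divide the significant improvers by the number of substitutions measured, and say how many of the 570 that covers.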